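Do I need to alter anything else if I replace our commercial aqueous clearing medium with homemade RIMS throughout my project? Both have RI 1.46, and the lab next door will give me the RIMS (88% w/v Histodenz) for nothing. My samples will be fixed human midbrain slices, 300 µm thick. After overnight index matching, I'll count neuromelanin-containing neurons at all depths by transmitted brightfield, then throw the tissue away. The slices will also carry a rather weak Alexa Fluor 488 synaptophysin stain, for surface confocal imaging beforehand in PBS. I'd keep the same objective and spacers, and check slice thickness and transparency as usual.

A slice begins in PBS, where its surface synaptophysin signal is recorded. A weak Alexa Fluor 488 stain could be vulnerable to dimming or extra background in a different mounting medium, but these images are saved before the tissue ever touches RIMS. Whatever happens to the fluorophore afterwards cannot affect them.

The slice then sits overnight in concentrated Histodenz. Water initially moves out and solute diffuses in, with only 150 µm to travel from either face to the centre. Overnight is a reasonable allowance for that distance in fixed tissue. Myelinated regions of human midbrain may remain somewhat hazy because RIMS does not remove lipid, and equal refractive indices do not guarantee identical clearing. However, the usual transparency check already addresses this, and large, dark cell bodies are forgiving targets in transmitted light. Modest shrinkage or swelling is also possible, but it changes the spacing of neurons without changing their number, and the routine thickness measurement would reveal a poor fit to the spacers.

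Inside each neuron, the neuromelanin spends the night as an insoluble pigment within fixed granules. Histodenz is a nonionic solute used in a mild aqueous buffer, with no bleaching or extracting action that would be expected to remove it. Its contrast comes from absorption, so it remains dark as the surrounding tissue becomes more transparent. Unpigmented outlines may fade with index matching, but they are not being counted and would have faded in the commercial medium too.

On the microscope, light passes through the same nominal index and spacer depth into the same objective. Spherical aberration and the relation between stage travel and focal depth should therefore be essentially unchanged. Slow drying, crystallisation and microbial growth can trouble samples stored in homemade medium, but these slices are counted after one night and discarded.

The substitution leaves both measurements intact, and the existing checks cover the tissue properties that might differ. Switch to the free RIMS throughout and keep the rest of the protocol as it is.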